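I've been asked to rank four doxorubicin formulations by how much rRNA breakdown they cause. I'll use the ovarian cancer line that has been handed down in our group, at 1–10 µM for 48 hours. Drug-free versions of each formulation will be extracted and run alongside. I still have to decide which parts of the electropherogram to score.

The obvious objection is that the carriers might damage RNA themselves, but the drug-free versions cover that.

What bothers me more is building a score around inherited material whose condition I don't know. A stock brings its own properties to an assay, and they get booked to the treatment. Mice engineered with human antibody receptors, for instance, can have fewer lung bacteria than ordinary mice early in tuberculosis, even untreated. Nobody knows why, but it may leave less room to see a therapy work.

Our line could distort my scale as well, though through a passenger. Mycoplasma can make doxorubicin-treated cells yield a few sharp rRNA bands, and may exaggerate the breakdown. I'd be tempted to integrate those convenient peaks and ignore any haze, and would then be ranking the responses of an infected culture. In clean cells, the haze is typically the real response.

So I'll test the experimental cultures for Mycoplasma by PCR before attaching meaning to any peak. A positive means starting again with clean or cured and retested cells. Then I'll sum all abnormal area, including diffuse signal between 28S and 18S and below 18S, divide by the combined 28S and 18S areas, and normalize to matched controls, keeping the same boundaries for all four formulations.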